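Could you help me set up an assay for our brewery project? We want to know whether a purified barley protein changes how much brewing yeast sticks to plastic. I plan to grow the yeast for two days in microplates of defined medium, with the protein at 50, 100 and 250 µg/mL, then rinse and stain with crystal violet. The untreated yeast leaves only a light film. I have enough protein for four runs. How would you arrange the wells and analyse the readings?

The decision that matters most is what you subtract. It seems natural to correct each dose with a yeast-free well containing that dose. However, protein can retain dye in an empty well and contribute much less where cells are growing. You would then remove signal that was never there, and if the error grew with concentration, you would get a convincing but false inhibition curve. This can happen with bacteria. I don't know whether it will with your yeast, so build in the check.

First, give every plate yeast with each dose, yeast with buffer, sterile medium with each dose and sterile medium with buffer. Keep the added volume, incubation, rinsing and staining identical.

Next, average the replicate wells and graph the raw absorbances against dose, showing sterile and inoculated wells together. Your untreated film must read well above sterile buffer, or a decrease will be undetectable.

Then subtract the one sterile buffer value from all the cultures. At each dose, calculate D as yeast with protein minus yeast with buffer, and test it using the four runs as your replicates.

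Alongside that, tabulate the interference I, which is sterile protein minus sterile buffer. Wherever protein alone is clearly darker than protein with yeast, its reading cannot be the culture's background. Don't subtract it and round up to zero. Even where it is paler, you haven't shown that the signals add.

Now see how much the uncertainty matters. Assuming the cultures carry somewhere between none and all of I, the real change is between D − I and D, before allowing for sampling error. If I is tiny, the choice of blank hardly matters.

Finally, interpret each dose. A clear fall in D below zero can't come from extra dye. If D is about zero, say that staining did not detectably change and mention the interference. A rise smaller than I might just be protein, so examine rinsed wells under the microscope before claiming greater attachment.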